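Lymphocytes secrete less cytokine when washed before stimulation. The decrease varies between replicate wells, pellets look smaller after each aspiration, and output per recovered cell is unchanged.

You're losing cells during aspiration. Shrinking pellets and unchanged output per cell mean the remaining cells work normally, and uneven loss explains the scatter.

Wash them in bulk in a conical tube, using medium with 2 to 10% serum, at 350 g for 5 to 10 minutes. Remove the supernatant by pipette, leaving about 100 µl, then resuspend, count and plate equal viable numbers. Start with roughly 30% extra cells.

If you must wash in plates, use V or U bottoms, spin at 400 g for five minutes, and pipette slowly from the wall, leaving 30 to 50 µl. Add another wash if carryover matters.

Should recovery stay low, count the discarded liquid. Cells there call for a longer spin and a gentler brake.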